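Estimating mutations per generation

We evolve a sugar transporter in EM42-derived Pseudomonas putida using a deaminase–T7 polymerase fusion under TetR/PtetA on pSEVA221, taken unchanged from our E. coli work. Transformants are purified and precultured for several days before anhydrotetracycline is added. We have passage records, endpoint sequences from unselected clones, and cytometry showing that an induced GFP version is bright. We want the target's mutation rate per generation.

1. Establish when mutagenesis began. Counting from inducer addition could inflate the rate, because this cassette can be essentially fully on in this host, with induction near 1-fold.
2. Measure the matching GFP plasmid and empty vector in both species at zero, one and two hours, with and without 0.5 µM inducer. Bright induced cells alone say nothing about repression. This check matters because evidence for the failure is slim, and some identically named cassettes work in P. putida.
3. Compute (induced − empty)/(uninduced − empty) from medians to remove autofluorescence. A value near one with coinciding bright peaks means expression is constitutive.
4. In that case, count generations from plasmid entry, including colony growth and precultures, since all allowed mutation. Divide mean mutations per clone by that total for a rough rate, assuming the changes are neutral.
5. Call mutations against the target sequence from before transformation, because the preinduction stock may already carry changes.
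6. Replace or retune the regulator if future runs need a defined start, since withholding inducer cannot silence a constitutive cassette.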